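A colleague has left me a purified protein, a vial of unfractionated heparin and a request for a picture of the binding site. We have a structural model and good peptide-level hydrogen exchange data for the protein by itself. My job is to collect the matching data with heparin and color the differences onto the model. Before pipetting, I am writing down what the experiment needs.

The picture needs contrast between the site and everything else. Pushing for full occupancy could erase that contrast, since proteins pile onto long chains and may clump together. At just 1:1, I could end up with a uniformly colored model full of gaps.

I should therefore titrate from the low end, with a fivefold molar excess of protein over chains. Beside that I will run a twofold excess and a blank without heparin. To convert each ratio into mg/mL heparin, I will use protein (µM) × average chain mass (kDa) / (1000 × ratio).

Salt could weaken binding, so I will confirm the complex in the actual exchange buffer. My first label must last half a minute at most, or I may miss the effect.

I cannot assume this starting ratio transfers, because the evidence is narrow and findings differ among labs. I will examine deuterated spectra, uptake and coverage at every dose, lowering heparin for blanket protection and nudging it up for none. The minimum that yields a reproducible, well-covered local footprint is the one to use.

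My caption should say that a protected positive patch remains a candidate until mutated, and that uncolored regions may still make contact.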